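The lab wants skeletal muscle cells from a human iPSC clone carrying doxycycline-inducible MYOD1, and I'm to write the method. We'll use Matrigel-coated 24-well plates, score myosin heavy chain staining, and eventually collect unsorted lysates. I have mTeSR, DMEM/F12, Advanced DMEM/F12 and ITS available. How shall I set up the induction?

I have a master regulator and a free choice of what to run it in. That choice may matter, since outside signals can alter how many cells obey an imposed programme. If I pick by habit and MYOD1 converts only a minority, my lysates will mostly represent other cells.

In endothelial induction by ETV2, base medium can move purity from about 30% to over 90%, with plain DMEM/F12 best and added insulin harmful. That is unexplained, and not all labs agree. I can't assume the ranking carries over to muscle, so I'll test it.

I'll seed 200,000 cells/cm² and induce nearly confluent wells in mTeSR, Advanced DMEM/F12, and plain DMEM/F12 with and without ITS, holding doxycycline constant. I'll record the fraction of nuclei in myosin-positive cells separately from total yield. If a lean medium is purest but loses cells, I'll try richer feeding afterward, or start more wells, before rejecting it.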